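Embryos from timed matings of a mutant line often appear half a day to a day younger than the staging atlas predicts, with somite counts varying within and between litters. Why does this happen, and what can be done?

Most often this reflects normal variation and the limits of plug dating. Calling noon E0.5 assumes mating at midnight, but fertilisation and implantation times vary, and littermates commonly differ by several somites, each representing about two hours. Inbred strains such as C57BL/6 also tend to lag behind the hybrid or outbred mice used for many atlases. Check that you and the atlas number the plug day the same way.

To separate this from a mutant effect, count somites blind to genotype in four or five litters, alongside wild-type matings of the same background. If everything lags equally, simply collect 12 to 24 hours later. If mutants trail their littermates, the delay is a phenotype, so check resorptions, genotype ratios, and the heart, yolk sac and placenta. If even wild types lag only in carrier mothers, test for a maternal effect with reciprocal crosses.

Pairing for two to four hours narrows variation between litters, though not within them. Keep the light cycle stable and use females about 8 to 16 weeks old. Avoid postpartum matings, because lactation delays implantation.

For experiments, match embryos by somite number, ideally within one or two pairs, and switch to limb morphology after about E11.5. For delayed mutants, include both littermates and younger stage-matched controls so that general delay isn't mistaken for a specific defect.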